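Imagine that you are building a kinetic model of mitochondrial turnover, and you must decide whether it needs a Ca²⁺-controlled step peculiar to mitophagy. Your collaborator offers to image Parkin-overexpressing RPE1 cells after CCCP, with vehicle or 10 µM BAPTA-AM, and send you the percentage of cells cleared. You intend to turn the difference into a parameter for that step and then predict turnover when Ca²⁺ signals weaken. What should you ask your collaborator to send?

Ask for the experiment at five micromolar. Your model has mitochondria feeding into the general autophagy machinery, and in these cells ten micromolar BAPTA-AM markedly reduces flux through that machinery, with or without CCCP. If you assign the whole drop in clearance to your special step, you may be charging it for a general defect. Every prediction then inherits the mistake. You cannot subtract a standard correction either, because the share due to lost flux is not established.

At five, you get a smaller inhibition of clearance and no detectable change in flux. If your collaborator prefers some other dose, ask first for LC3 blots with and without 200 nanomolar bafilomycin A1. The rise should be clear in vehicle and just as large with chelator.

Now, may you label that parameter calcium? Not yet. The compound might be acting off target even at five. Request a mitochondrial calcium uniporter knockdown, scored by microscopy, with its own flux control.

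So fit the five micromolar data as a drug effect, and add the calcium step only with that independent support.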